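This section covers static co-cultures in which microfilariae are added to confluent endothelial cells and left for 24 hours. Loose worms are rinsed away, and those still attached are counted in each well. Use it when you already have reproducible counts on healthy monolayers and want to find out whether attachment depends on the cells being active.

Each count reflects both the surface the cells present and anything they do during incubation. Aldehyde fixation alters the surface as it stops the cells, and can raise adherence tenfold or more. Unfixed, azide-treated cells tend to bind roughly as live ones do. The evidence is narrow and laboratories disagree, so compare both treatments in your own system.

1. Titrate sodium azide to the lowest dose that inactivates cells while leaving them confluent. Blocking respiration normally takes millimolar levels, so do not trust a micromolar recipe untested.

2. Treat for two hours at 37°C without fixative. Wash five times with warm PBS to protect the worms.

3. Verify inactivity and coverage after washing and at 24 hours. This check matters most, because inhibition can reverse and recovered cells would make activity seem unnecessary. Confirm normal worm motility to check for carryover.

4. Run live, azide-treated and coated cell-free wells together. Cell-free counts should be low, and high ones may mean damaged worms are sticking to plastic.

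5. Match serum throughout, because complement C3 promotes attachment and heat inactivation lowers it. High baseline binding could shrink the fixation effect.

6. Treat fixed wells as a separate surface test, since neither lighter fixation nor quenching is a proven remedy. Pilot an inoculum that puts live wells above background while fixed wells stay countable with many worms unbound.

7. Calculate d = ln(treated count/live count) for each of n independent experiments. Exponentiate mean(d) ± t × SD(d)/√n, with n − 1 degrees of freedom, for a 90% interval. Choose n and an equivalence margin beforehand for the azide comparison, because nonsignificance does not establish equivalence.

An azide interval within the margin indicates that ongoing metabolism is unnecessary. Lower binding with intact cells and worms suggests a role for activity. A rise only in fixed wells implicates fixation chemistry.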